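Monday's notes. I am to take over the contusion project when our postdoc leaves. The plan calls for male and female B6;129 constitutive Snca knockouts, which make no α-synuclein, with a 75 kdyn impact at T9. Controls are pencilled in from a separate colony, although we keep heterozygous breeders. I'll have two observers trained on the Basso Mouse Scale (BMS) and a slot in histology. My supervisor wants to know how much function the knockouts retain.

First I'll change the controls. With a separate colony on a mixed background, I couldn't tell the deletion from other inherited differences. I need wild-type littermates.

Next, I must keep both the observers and the histology slot. In this line, with this impact, both sexes step worse than controls, by up to about two BMS points, despite having more axons just above the lesion centre. Either measurement alone would mislead me. Normal baselines and normal movement time won't reassure me, since the knockouts have both.

I'll book blind, drug-free scoring for days 7 and 14. No gap between littermates means ordinary BMS will do. A gap means that "function retained" has two parts: what they do unaided and what they can still be brought to do.

For the second part, I'll follow each session by injecting both genotypes intraperitoneally with 1 mg/kg SKF-81297, which activates D1/D5 dopamine receptors. Fifteen minutes later, the blinded observers rescore and mark any sole stepping, BMS 4 or above. We'll also record movement time with and without drug, in case it simply rouses the animals.

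The drug lifts these knockouts briefly to around control level at one week. At two weeks it gives about one point, enough to start non-steppers stepping. It alters neither control scores nor movement time.

It will be tempting to write "dopamine deficiency", but that would be a guess, since any low scorer might respond. To pursue it, I'd start by trying wild types with equally poor scores, randomizing both genotypes to drug or vehicle. Matching vehicle gains would point to retesting, and equal drug gains to general facilitation. Greater knockout gains would justify measuring lumbar dopamine release. With no gains, I'd inspect dose and lesion and name no cause.

I'll request littermates today and deliver unaided recovery, drug-assisted stepping and axon counts separately.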